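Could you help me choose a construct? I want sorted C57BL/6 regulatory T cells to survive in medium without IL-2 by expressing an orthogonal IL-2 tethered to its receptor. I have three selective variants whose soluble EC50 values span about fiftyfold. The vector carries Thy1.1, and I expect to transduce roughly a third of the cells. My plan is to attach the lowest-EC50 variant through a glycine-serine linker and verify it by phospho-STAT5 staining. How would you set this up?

Build all three variants. Soluble potency can put tethered ligands in the wrong order: in these cells, a weak orthogonal IL-2 supports survival and proliferation as a fusion where a much stronger one supports them poorly. This is known for one pair and is unexplained, so any of yours could win.

Give every variant the same set of linkers, including glycine-serine and CD25-derived ones. If the termini are about 41 Å apart, 15–26 residues is a workable range. Composition matters, since the weak orthogonal ligand signals well on 26-residue CD25-derived linkers, whereas wild-type IL-2 on its native receptor signals on glycine-serine linkers and not on those.

Keep the untransduced cells in each well as your internal comparison. Wash out cytokine, and run receptor-only, starved and cytokine-fed wells alongside.

Stain phospho-STAT5 at 15–18 hours and again three days after transduction, gating Thy1.1-positive and negative cells separately. Don't accept a construct on one positive stain. A fusion can raise day-three phospho-STAT5 and still barely support the cells.

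Your deciding measurement is this:

Enrichment = Thy1.1-positive fraction on day five of withdrawal ÷ Thy1.1-positive fraction on day one.

A value above the receptor-only control, with no signal in the negative cells, points to self-support. Confirm it with Bcl-2 staining and dye dilution. Signal in the negative cells means the fusion reaches its neighbors, which disqualifies it and can also hide enrichment. If both gates are silent, examine the fusion protein directly, because Thy1.1 doesn't tell you how much is present.

Check that the leading construct leaves native cytokine responses intact. Restrict it to the regulatory lineage as well, since a working fusion worsens the damage done by autoreactive conventional T cells in mice. Foxp3 knock-in does this in cultured mouse cells.

Keep the combination with the best enrichment and unstimulated neighbors, whatever its EC50.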